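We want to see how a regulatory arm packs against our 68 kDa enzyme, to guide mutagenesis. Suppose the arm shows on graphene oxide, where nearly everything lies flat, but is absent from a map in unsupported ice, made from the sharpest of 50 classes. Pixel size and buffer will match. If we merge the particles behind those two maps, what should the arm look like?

You would be choosing members of a mixed population by how well they average. That favours the commonest kind, because numbers make an average sharp, and rarer kinds get blurred or discarded. Here the commonest kind shows no arm, so expect the merge to weaken its density. You might then call it loosely packed and overlook real contacts.

The unsupported data may nevertheless contain intact molecules in the orientations you lack. This rests on one protein, so check your own. Take all the extracted particles, drop the big armless classes, and rerun 2D classification with more classes until no new complete views appear. Trust this over 3D sorting, and keep even small classes showing both arm and secondary structure. If they complement the flat views, merge those, checking that the arm stays clear. Otherwise try a short collection at 30–35° tilt, which costs signal but sometimes helps at this size.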